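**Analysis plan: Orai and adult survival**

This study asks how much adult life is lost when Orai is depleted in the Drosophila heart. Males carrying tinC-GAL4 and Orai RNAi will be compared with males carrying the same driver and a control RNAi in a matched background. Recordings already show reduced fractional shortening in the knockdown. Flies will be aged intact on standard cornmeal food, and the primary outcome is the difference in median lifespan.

**Design rationale.** A survival gap can overstate cardiac harm when the driver also injures another organ. This happens with Stim or Orai knockdown under 4xhand-GAL4, which damages the wings, probably because hand is expressed in the wing hearts. Affected flies may become trapped, and the apparent deficit can more than double. Such experiments call for removing the wings of all groups on the day of eclosion.

The present study uses tinC-GAL4, which spares the wings. That source of extra deaths is absent, so flies will remain intact and the standard comparison applies.

**Data collection**

1. Adults will be collected daily, and each fly's eclosion date will be day zero, so that delayed emergence does not distort adult age.
2. Males will be sorted under matched anesthesia and housed at no more than ten per vial at 25 °C.
3. At least three independent cohorts will each contain about 30 males per genotype. More will be scheduled if pilot cohorts vary widely.
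4. Deaths will be scored at transfers to fresh food every three days. Stuck flies will be noted, and escapees will be censored.

**Analysis**

1. Kaplan–Meier curves will give a median for each genotype in each cohort.
2. Each cohort's deficit will equal its control median minus its knockdown median.
3. We will report the individual deficits and their mean with a confidence interval, and compare survival by a log-rank test stratified by cohort.
4. The estimate will be presented beside the contractility measurements.

**Interpretation.** A reproducible deficit accompanying the contraction defect will be read as the lifespan cost of cardiac Orai knockdown, with no adjustment for wings. A wide interval that includes zero will be reported as inconclusive, because modest cohorts can miss a real difference.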